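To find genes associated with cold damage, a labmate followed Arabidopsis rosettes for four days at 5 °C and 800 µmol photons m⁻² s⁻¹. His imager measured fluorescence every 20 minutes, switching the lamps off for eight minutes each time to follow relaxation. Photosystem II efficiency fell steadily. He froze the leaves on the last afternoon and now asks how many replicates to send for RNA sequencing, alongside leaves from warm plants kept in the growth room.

I would hold off on sequencing. Only the cold plants received repeated saturating pulses and darkness, so expression differences could reflect either of these as well as temperature. Pulses supply few photons, yet measuring more often than hourly can substantially inhibit chilled plants. Eight-minute blackouts may provoke stress responses too. Extra replicates cannot separate these causes.

He should grow a new batch, raise the light gradually, and allow an acclimation day and a warm baseline day. He should then take Fv/Fm before dawn, space daytime readings 60 minutes apart, and cut each dark period to two minutes. The warm controls need the same lighting and measurements.

Support for these timings is only preliminary, so he should also chill a group under the same light with predawn pulses alone. Comparing Fv/Fm each day and ΦPSII once at the end will show whether the hourly group falls behind, in which case the interval must grow. The minimally measured plants, with matching warm controls, would also provide the cleanest tissue for sequencing.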